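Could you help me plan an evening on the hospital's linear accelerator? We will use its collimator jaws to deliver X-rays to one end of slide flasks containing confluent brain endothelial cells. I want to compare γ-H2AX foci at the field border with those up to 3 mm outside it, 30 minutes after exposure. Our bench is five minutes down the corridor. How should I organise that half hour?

Most people would walk the flasks to the bench and send shams along as controls. However, moving these monolayers before fixation lowers distant bystander counts relative to the border, even though you might expect mixing to spread the signal. You would underestimate its early reach, and shams cannot reveal that because they have no radiation response to lose.

Book the room for the whole wait. Irradiate on a warmed stage on the couch, using CO2-independent medium, and treat shams equivalently. Leave each flask untouched for 30 minutes, then fix it where it lies.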